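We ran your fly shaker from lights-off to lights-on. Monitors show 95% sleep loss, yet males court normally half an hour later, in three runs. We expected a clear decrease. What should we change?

My best bet is the schedule. Twelve hours of deprivation ending at lights-on tends to leave courtship near normal, even when the shaker works well. I'd try these in order.

1. Extend to 16 hours, from lights-off until four hours after lights-on, at about 15 seconds per minute. Test half an hour later alongside unshaken controls. Shifting your 12 hours four hours later can also work, though less strongly. Check walking too, so that injury doesn't pass for low drive.
2. Verify the deprivation, since shaking can push sleeping flies through the beam. Put a few dead flies in the shaken monitor to reveal false counts, and leave some live males undisturbed afterward. They should sleep clearly more than controls over the next three to six hours. If they don't, use stronger, randomized pulses.
3. Look for a ceiling. If both groups score above about 0.8, an attractive virgin may be overriding tiredness. Try decapitated females or larger chambers, around 20 mm across, and check your existing videos for longer latency to court.
4. If courtship still holds, film within five to ten minutes of shaking to prevent naps, then try 24 hours, ending at the same clock time.

Your next run could combine the 16-hour window, the rebound check and both target types, since the response may vary with strain and setup. If courtship drops, control for mechanical stress by shaking for only the last eight hours at 30 seconds per minute. Better courtship after the same total shaking implicates sleep loss. If males with clear rebound still court normally after 24 hours, accept that this strain is resistant under your conditions and try another wild type.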